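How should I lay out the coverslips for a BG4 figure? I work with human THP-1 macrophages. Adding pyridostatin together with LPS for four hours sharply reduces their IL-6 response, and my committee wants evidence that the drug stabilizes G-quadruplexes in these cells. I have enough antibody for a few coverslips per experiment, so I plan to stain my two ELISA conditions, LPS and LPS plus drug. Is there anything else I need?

Those two coverslips could tell you that a working drug does nothing. In macrophages, LPS added with or before pyridostatin can wipe out the rise in BG4 staining, even while the combination strongly suppresses cytokines.

Spend your antibody on pyridostatin versus vehicle, with no LPS in either well. Keep the differentiation protocol, dose and four-hour exposure from your ELISA, provided the cells stay viable at that dose when LPS is present. Measure BG4 intensity in each nucleus, then divide the drug mean by the vehicle mean. Do this in three independent experiments. Ratios that are consistently above one support stabilization.

Tell your committee that this establishes what the compound can do in your cells. It does not establish that quadruplexes remain elevated during stimulation, or that they explain the drop in IL-6.

The evidence for the LPS effect is limited to one mouse macrophage line, so THP-1 cells may differ. If you have antibody left, run your original pair beside the unstimulated pair to find out.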